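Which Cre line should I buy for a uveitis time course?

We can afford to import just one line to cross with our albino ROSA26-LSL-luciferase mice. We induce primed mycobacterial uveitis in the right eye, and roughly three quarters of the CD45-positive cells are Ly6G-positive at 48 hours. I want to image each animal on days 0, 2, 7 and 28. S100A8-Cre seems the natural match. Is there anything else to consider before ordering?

Buy LysM-Cre (Lyz2-Cre). What counts is how well the eye stands out from its surroundings, and cell abundance predicts that poorly. With S100A8-Cre, you risk seeing no dependable right-left difference in a live mouse despite all those neutrophils. Bare skin already glows in that line and may drown out the eye, though nobody has established the mechanism.

Even with LysM, expect substantial background that changes from day to day. Shield the ears and snout, keep the luciferin batch and ten-minute delay constant, and average three or four exposures. Then use (right eye flux − left eye flux) / flux from fur on the crown, all from the same visit. Simply dividing by day 0 confuses general brightening with disease.

This recommendation has a narrow evidence base, so try a few mice first. Confirm uveitis by optical coherence tomography, and check that the score beats baseline and sham injection and moves with your flow data. Keep your Ly6G staining, because LysM also labels monocytes and macrophages.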